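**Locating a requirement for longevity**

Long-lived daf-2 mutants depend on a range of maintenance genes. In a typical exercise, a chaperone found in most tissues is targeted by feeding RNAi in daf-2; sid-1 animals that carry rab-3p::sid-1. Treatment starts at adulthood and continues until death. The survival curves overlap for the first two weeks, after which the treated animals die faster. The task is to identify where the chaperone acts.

The curves separate long after adult day 5, when rab-3 transgenes can start expressing in the intestine. Because rab-3p::sid-1 can also support gut RNAi, the chaperone may act in neurons, intestine or both. A transgene-free control cannot distinguish these possibilities. Timing is known from only a few lines, so measure fluorescent reporter silencing inside and outside neurons in your strain at two weeks and beyond, alongside unrescued animals. Name neurons alone only if silencing remains confined to them, or if independent evidence, such as verified intestinal knockdown without effect, excludes the alternatives.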